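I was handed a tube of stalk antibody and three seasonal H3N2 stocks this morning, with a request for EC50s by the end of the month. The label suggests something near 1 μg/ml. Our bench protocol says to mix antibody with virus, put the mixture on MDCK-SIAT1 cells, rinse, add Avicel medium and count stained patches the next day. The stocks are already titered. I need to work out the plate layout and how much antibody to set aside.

A quick run of that protocol could make a good antibody look about ten times weaker than it is with continuous exposure. The rinse removes it just before the hours in which one infected cell grows into a patch. Stalk antibodies block fusion, but they may also bind newly made hemagglutinin and hinder spread. So I must budget antibody for the whole overlay volume.

My steps will be these.

1. I'll define a focus now as at least five infected cells. If I counted lone cells, an infection that had been stopped from spreading would still score.

2. I'll infect confluent 24-well monolayers for an hour at 37°C, aiming for 30 to 60 foci in control wells.

3. I'll set up three schedules side by side in triplicate. Continuous wells get antibody during preincubation, adsorption and overlay. Overlay-only wells first see it after adsorption. Washout wells get it until adsorption ends, and are then rinsed and left without it.

4. I'll make eight threefold dilutions, from 50 to about 0.023 μg/ml, and extend the washout series to 100 μg/ml to catch a shifted curve.

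5. I'll replace the inoculum with 0.5% Avicel, making sure that the antibody concentrations are the final ones after mixing. After 16 to 20 hours, I'll fix and stain for nucleoprotein.

6. I'll compute 100 × (1 − treated foci / untreated foci), fit it against log concentration, and divide each EC50 by the continuous value.

If the overlay-only ratio is one within replicate scatter, I can drop preincubation. A large washout ratio would tell me that potency depends on antibody being there during replication.

The evidence for this shortcut is narrow and the mechanism is inferred, so my antibody needs its own check. I'll write the schedule and the five-cell rule beside every number I hand over.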